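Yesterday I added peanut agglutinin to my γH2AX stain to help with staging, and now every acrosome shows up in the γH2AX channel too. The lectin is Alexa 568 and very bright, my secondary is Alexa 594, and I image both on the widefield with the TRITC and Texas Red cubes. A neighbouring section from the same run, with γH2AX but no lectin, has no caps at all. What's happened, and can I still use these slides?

You're almost certainly seeing lectin bleed-through. Alexa 568 and 594 overlap so heavily that TRITC and Texas Red cubes can't separate them, and your cap-free neighbouring section fits that. Shorter exposures won't help, because both signals fall together.

The slides are still useful for staging and for obvious γH2AX in cells without acrosomes, such as sex bodies in spermatocytes. I wouldn't quantify spermatid γH2AX, because the acrosome lies against the nucleus and masking it would bias the result by stage.

For the next run, you have three good options:

- I'd switch to Alexa 488 peanut agglutinin, which keeps your γH2AX stain comparable with earlier runs. Start around 1 to 2 µg/mL and titrate down.
- If green is occupied, use Alexa 647 lectin, provided you have a Cy5 cube.
- If you want to keep this lectin, dilute it further and move γH2AX to a 488 secondary.

Include a lectin-only section, imaged at your γH2AX exposure, to confirm that the channel is clean. Meanwhile, you may already have usable data: measure γH2AX on the neighbouring section without lectin, and stage the same tubules from the lectin slide.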